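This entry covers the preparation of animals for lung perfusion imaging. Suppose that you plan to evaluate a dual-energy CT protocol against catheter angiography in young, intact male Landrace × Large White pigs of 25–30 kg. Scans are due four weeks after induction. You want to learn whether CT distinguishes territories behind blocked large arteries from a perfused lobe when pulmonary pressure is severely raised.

Most people would first inject autologous clot, but pigs lyse fresh clot readily, so the imaging target may disappear. Use long silk by itself. In these animals it holds large arteries closed at four weeks, with mean pulmonary pressure around 50 mmHg.

1. Budget for about 25% mortality, since induction can kill despite precautions.
2. Prepare 15–30 strands of size 0 silk, 15 cm each, per session. These form the plugs, together with fibrin.
3. Maintain normocapnia on room air so that blood gases don't distort pressure readings.
4. Flush each strand separately through a pulmonary artery sheath with a 10 mL saline syringe, so that you can halt between strands.
5. Embolize left, right and left in successive weeks. Spare the right cranial lobe artery to retain a perfused territory.
6. To limit acute strain, halt above mean pulmonary pressures of 40, 45 and 50 mmHg, respectively. Halt earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete angiographic occlusion.
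7. Scan four weeks after session three. The spared lobe becomes inflamed too, so use pre-induction scans as your healthy reference.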